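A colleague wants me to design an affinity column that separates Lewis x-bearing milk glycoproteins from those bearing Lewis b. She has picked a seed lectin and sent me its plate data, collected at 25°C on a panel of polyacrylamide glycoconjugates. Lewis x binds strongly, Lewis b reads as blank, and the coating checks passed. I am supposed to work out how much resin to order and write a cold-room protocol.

The whole separation depends on Lewis b passing through, and my only evidence is a negative on one synthetic carrier. The lectin might bind that same glycan on a protein. Coating checks cannot exclude this, and the cold room could bring out weak binding too.

Before sizing anything, I'll put both glycans on plates as both albumin and polyacrylamide conjugates, using human serum albumin and checking whether the products include the precursor chain. After coating at about 10 µg/ml and verifying it, I'll titrate at 25°C and 4°C, correcting each series with its own carrier blank. For natural presentation, I'll compare cells transfected to make Lewis b with empty-vector cells, allowing for the other glycans they carry. Any signal gets challenged with soluble conjugate, initially around 400 µg/ml, and a non-binding control.

Specific, repeatable Lewis b binding on either carrier means reconsidering the lectin. If only the cells bind, the question stays open. If all are negative and controls work, I'll order resin. Too little is known to predict the odds, but a few plates cost less than mislabeled fractions.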